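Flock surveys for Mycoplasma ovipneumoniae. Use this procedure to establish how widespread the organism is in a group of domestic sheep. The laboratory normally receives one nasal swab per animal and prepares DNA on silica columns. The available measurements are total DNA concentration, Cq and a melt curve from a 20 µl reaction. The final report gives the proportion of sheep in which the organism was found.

A nasal swab gathers mucus, debris and host cells along with relatively few mycoplasmas. The resulting eluate can inhibit qPCR so severely that testing it directly finds only a fraction of the detectable infections.

1. Collect from the nasopharynx whenever practical. It supplies more target with less background DNA and inhibition, while the nostril can miss most carriers at either dilution.
2. Pair each neat well with a 1:10 well, and accept a correct melt peak in either. Relieving inhibition can outweigh the lost template and raise the nasal positive count severalfold.
3. Take neat Cq from diluted Cq. About 3.3 is normal, and a much smaller difference signals inhibition.
4. Count samples positive in just one well, because the most inhibited yield no difference to calculate. The benefit is not established for all assays, so use neat DNA if differences are normal and nothing is rescued.
5. Verify some positives and negatives by conventional 16S PCR with sequencing, since related mycoplasmas also produce bands.
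6. Report nasal results as detectable shedding, because true carriage may be much higher.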